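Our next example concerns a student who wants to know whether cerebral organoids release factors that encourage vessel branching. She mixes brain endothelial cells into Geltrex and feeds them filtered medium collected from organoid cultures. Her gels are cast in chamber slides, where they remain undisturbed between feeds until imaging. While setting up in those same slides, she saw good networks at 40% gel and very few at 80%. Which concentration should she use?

Most of you would pick 40%, and you would be right. That reasoning fails when a shaken droplet surrounds an organoid. There the degrading gel delivers cells to the tissue, where they can connect, and droplets break easily even at 60%, so you start at 80%. But her cells receive only the organoids' medium, and her gels stay supported in their chambers. Networks must form within the gel, just as they did during setup. She should use 40% and compare branching against matched medium incubated without organoids.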